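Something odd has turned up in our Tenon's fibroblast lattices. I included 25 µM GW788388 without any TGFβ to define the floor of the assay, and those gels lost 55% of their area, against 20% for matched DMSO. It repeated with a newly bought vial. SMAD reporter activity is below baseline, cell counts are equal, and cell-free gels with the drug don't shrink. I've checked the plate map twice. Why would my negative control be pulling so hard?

My best bet is off-target stimulation of contractility. GW788388 suppresses remodelling at low micromolar doses, but above about 10 µM the effect can reverse without toxicity, and your controls point to a cellular, SMAD-independent effect.

- MEK/ERK activation is my first suspect. High-dose LY2109761 drives remodelling this way, though the route is unconfirmed for GW788388. Measure phospho-ERK against total ERK, and see whether a nontoxic dose of the MEK inhibitor PD0325901 stops the pulling.
- Rho/ROCK activation could contribute, possibly through microtubule disruption. Stain for tubulin and phospho-myosin light chain after an hour's treatment.
- Less likely, losing basal TGFβ signalling itself promotes compaction. An unrelated ALK5 inhibitor would then reproduce it.

First, run 0.1, 0.3, 1, 3, 10 and 25 µM with and without TGFβ alongside 1 µM SB525334, reading both area and reporter. Use the lowest silencing dose that blocks TGFβ contraction without causing any itself, probably 2 to 5 µM, or switch compounds. For a true mechanical floor, use 20 µM blebbistatin, protected from blue light.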